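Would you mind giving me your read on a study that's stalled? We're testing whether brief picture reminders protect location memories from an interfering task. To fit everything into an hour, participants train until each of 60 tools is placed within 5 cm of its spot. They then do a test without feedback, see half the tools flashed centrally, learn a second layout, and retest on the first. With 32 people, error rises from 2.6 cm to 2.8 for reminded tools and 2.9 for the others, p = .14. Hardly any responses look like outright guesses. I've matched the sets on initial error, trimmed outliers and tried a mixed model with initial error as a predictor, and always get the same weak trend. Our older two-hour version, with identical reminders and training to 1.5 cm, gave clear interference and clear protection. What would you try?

I'd first rescore your data as drift, the distance between each tool's baseline and final placements. Training to 5 cm lets people retain slightly wrong locations, which reminders presumably protect. A tool 2.6 cm off can move 1.3 cm sideways and end up only 2.9 cm off. Matching or adjusting for initial error can't recover that, because distances discard direction.

Exclude likely baseline guesses and, with conditions pooled, check that mean drift is smaller than final error for most people. If not, stay with error. If so, test each person's unreminded minus reminded drift against zero. The gain in sensitivity isn't assured. Label this exploratory and report error too, since stable memories can be wrong.

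People may instead know only rough regions, leaving little precision to disrupt. If the old group's unreminded items started much more accurately but ended near 3 cm too, that fits. You can also see whether your most precise current participants show more interference, but pick them using training performance, since selecting on the baseline test builds in regression to the mean.

The other candidate is that the second layout is now learned too weakly to compete, if you relaxed its training too. Check its final accuracy against the old data, and restore its original training if it falls short.

If rescoring doesn't help, restore the 1.5 cm criterion and save time by cutting to about 24 to 30 tools. Pilot 8 to 10 people, dropping each tool from training after two successful placements. Look at timing and whether unreminded error rises about as much as it used to, since that sample can't establish protection. Then set your sample size by subsampling the old data to the new item count. If interference stays small, return to the two-hour version.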